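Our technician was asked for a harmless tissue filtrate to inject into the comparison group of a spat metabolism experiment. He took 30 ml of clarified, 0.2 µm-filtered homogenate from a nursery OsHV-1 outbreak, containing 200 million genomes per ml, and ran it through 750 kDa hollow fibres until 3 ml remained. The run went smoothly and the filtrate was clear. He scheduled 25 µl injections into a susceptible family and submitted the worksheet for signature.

I would not sign yet, because the comparison group could die as fast as spat given the unprocessed homogenate. The virion looks too large for these fibres on paper, but he should allow for about 5% getting across, including infectious virus. An injection of feed contains 200 million × 0.025, or 5 million genomes. His filtrate could therefore deliver around 250,000, which may still be enough for maximal mortality.

He should pass it through a 500 kDa module, make it up to the starting volume with virus-free seawater and measure the remaining dose by qPCR. Most importantly, he should inject spare spat from the same family with the new filtrate, the old filtrate, the feed or seawater, and follow their survival. I will sign when the feed kills and the new filtrate behaves like seawater. Continued deaths would call for another pass or 300 kDa.

Experience with 500 kDa is too sparse to skip that check. If the batch passes, its label should read "no mortality at the tested dose", since traces of virus may remain.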